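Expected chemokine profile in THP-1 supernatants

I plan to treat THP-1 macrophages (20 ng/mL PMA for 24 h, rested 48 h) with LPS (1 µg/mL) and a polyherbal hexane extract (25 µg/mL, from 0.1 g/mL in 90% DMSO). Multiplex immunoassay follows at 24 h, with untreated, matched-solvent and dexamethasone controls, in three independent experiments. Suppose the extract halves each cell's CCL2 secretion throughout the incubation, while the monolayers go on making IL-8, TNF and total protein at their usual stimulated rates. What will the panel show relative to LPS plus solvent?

A fall in a secreted chemokine can simply mean fewer healthy cells, and hexane extracts can contain membrane-active compounds. To halve CCL2 that way, though, you would need to lose roughly half the productive capacity of the monolayer, which should also pull down IL-8, TNF and protein synthesis. You have stipulated that these continue at their usual rates, so damage cannot account for the change. The solvent is also an unlikely influence, since your 4,000-fold dilution leaves about 0.023% DMSO, matched in the comparator.

The other consideration is whether concentration at 24 hours tracks secretion. Receptor-mediated uptake can remove some CCL2, but PMA differentiation lowers CCR2, and stimulated output should far exceed clearance. Saturating the assay could hide a twofold difference, so use dilutions that put each analyte on its standard curve. IL-8 will probably need the most dilution.

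The panel should show CCL2 at about 50% of LPS plus solvent, with IL-8 and TNF both near 100%. Normalising to total protein will leave that pattern unchanged. You can read it as selective suppression of CCL2 among these three analytes, whereas dexamethasone should lower them more broadly.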